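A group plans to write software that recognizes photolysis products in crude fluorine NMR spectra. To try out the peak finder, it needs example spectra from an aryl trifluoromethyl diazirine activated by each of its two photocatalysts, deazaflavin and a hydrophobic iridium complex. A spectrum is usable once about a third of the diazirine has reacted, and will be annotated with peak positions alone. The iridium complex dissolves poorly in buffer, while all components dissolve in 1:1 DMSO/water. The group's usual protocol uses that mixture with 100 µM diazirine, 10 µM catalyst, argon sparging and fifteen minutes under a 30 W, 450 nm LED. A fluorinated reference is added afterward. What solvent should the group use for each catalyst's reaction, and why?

These spectra are meant to exercise a peak finder, and only positions will be annotated. Fluorine NMR responds to every sufficiently abundant fluorinated species in solution, so what matters is whether the solvent allows enough reaction and leaves recognizable peaks.

DMSO is not an innocent bystander for a carbene. It can trap it or transfer oxygen, potentially giving the ketone and its hydrate alongside the alcohol from water. That would matter if the group were measuring aqueous product ratios or comparing catalyst mechanisms. Here, those compounds are simply more photolysis products to find. Solvent also moves chemical shifts, but each spectrum is annotated as recorded.

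Switching to buffer would risk precipitating the iridium complex and lowering conversion. Deazaflavin might work well there, but moving it alone would add a second protocol without making the examples more useful. The mixture could alter either catalyst's efficiency, yet only a third of the diazirine needs to react, and argon should limit quenching by oxygen. Direct photolysis should be slight at 450 nm and would still yield genuine products.

Some signals may have other origins. The reference is known and, being added afterward, cannot disturb the reaction. The iridium complex may carry fluorinated ligands or a fluorinated counterion, and at 10 µM these could rival minor products when roughly 33 µM of converted material is divided among several peaks. They could be mislabelled, but changing solvent would not solve that. Likewise, weak signals at these concentrations are a matter of acquisition time.

I would use 1:1 DMSO/water for both catalysts under the usual protocol, because it dissolves everything and its influence on the products does not compromise this purpose. My one check would be an unirradiated aliquot of each mixture with the same reference, which identifies catalyst peaks and establishes whether a third has reacted. I am confident about the solvent, though less certain that fifteen minutes will suffice for both.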